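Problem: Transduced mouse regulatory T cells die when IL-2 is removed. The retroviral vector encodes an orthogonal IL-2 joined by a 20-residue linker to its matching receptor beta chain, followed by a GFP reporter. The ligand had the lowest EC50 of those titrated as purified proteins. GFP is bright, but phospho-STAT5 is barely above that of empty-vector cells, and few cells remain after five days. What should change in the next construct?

The usual fix is to raise affinity, but soluble potency can rank these fusions backwards. Tethering favors binding without guaranteeing that the receptor stays available to signal. A potent ligand can leave cells effectively starved while a weak one sustains them.

1. Rebuild with weaker ligands. This matters most. Include selective variants you rejected as soluble proteins, even those around a hundredfold less potent, and provisionally expect a weak one to lead.
2. Pair every ligand with several linkers spanning the modeled distance between termini, such as 15–26 residues for about 41 Å. Try both glycine-serine and CD25-derived linkers, since ligands differ in which they need.
3. Withdraw cytokine alongside starved and IL-2-fed controls. Measure phospho-STAT5 at first expression, about 15–18 hours after transduction, and around day three.
4. Read GFP-negative cells in the same wells. Ligands that recognize the native receptor can activate neighbors despite the tether.
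5. Rank constructs by the GFP-positive fraction on withdrawal day five divided by that on day one. Confirm enrichment with Bcl-2 and dye dilution, because one positive phospho-STAT5 reading can pass a failing construct.
6. Diagnose the failures. An early peak that fades, with Socs2 and Cish induced, suggests feedback. Low signal throughout, with transgene RNA present and those genes uninduced, suggests an upstream block. Compare surface and total fusion protein, since bright GFP does not establish receptor abundance.
7. Confirm that the winner still responds to native IL-2 and other common gamma-chain cytokines. Restrict it to regulatory cells, for example by Foxp3 knock-in, because it can make autoreactive conventional T cells more damaging.

Tight binders may trigger early receptor internalization and degradation, but that explanation is untested. Evidence for the reversal is narrow and identifies no optimal affinity, so keep your original construct in the screen as a comparator.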